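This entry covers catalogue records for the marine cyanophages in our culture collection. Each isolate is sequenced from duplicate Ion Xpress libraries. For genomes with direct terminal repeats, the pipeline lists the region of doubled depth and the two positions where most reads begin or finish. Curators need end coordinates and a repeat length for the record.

Record both ends as approximate and the repeat length as a likely minimum until run-off sequencing confirms them.

1. Note that either end could lie roughly 75 bp further out, a thinly supported figure that is no upper bound. Missing terminal DNA shifts read edges and coverage together, even in duplicates.
2. Sanger-sequence virion DNA outward from 150–250 bp inside each boundary, because one correct end cannot vouch for the other.
3. Enter the base preceding the untemplated A where the signal halves, since one repeat copy stops there. Then recalculate the length.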